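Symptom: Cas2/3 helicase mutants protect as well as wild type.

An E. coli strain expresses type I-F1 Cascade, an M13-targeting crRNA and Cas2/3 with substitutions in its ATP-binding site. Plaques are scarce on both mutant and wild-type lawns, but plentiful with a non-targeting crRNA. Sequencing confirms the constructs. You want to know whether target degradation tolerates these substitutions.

Likely cause: Cascade can block M13 without Cas2/3, making inactive mutants appear functional.

Remedy: Repeat the titration with Cas2/3 omitted. If protection is unchanged, disregard plaques as evidence of mutant activity. Transform the strains separately with a multicopy plasmid carrying the PAM and fully matched protospacer, and with a non-target plasmid. Plate with inducer, selecting for all plasmids. Score non-target divided by target colonies per microgram across at least three independent experiments. Because Cascade also hinders target plasmids, attribute to a mutant only the interference that clearly exceeds the Cascade-only score.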